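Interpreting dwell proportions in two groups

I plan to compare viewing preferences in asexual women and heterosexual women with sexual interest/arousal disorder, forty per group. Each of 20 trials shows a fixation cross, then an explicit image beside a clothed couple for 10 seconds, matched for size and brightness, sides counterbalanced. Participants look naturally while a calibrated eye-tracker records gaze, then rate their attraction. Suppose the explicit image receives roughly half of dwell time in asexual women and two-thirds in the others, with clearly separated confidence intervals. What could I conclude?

An eye-tracker records where the eyes point, and detailed vision is confined to a small region around that point. People can attend to something without looking at it, but when they are free to move their eyes, gaze and attention normally travel together. Dwell time over 10 seconds is therefore a good measure of what someone chooses to inspect.

Could the asexual women be attending to the explicit image peripherally? To erase this difference, they would have to do so for roughly 1.7 seconds more per trial than the other group, while looking at the clothed couple. Peripheral vision gives poor detail, the task gives no reason to hold the eyes away, and they already look directly at the explicit image half the time. That is not a credible explanation for the gap.

You could conclude that the groups differ in viewing preference. Heterosexual women with sexual interest/arousal disorder favour the explicit image by about two to one, whereas asexual women, on average, favour neither image. Matching and counterbalancing make size, brightness and side unlikely explanations. Report the difference of about 17 percentage points with its confidence interval, treating each participant as the unit of analysis, and use the ratings to see whether looking tracks reported attraction. The result would support the view that asexuality and the disorder differ in how strongly sexual images hold visual attention.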